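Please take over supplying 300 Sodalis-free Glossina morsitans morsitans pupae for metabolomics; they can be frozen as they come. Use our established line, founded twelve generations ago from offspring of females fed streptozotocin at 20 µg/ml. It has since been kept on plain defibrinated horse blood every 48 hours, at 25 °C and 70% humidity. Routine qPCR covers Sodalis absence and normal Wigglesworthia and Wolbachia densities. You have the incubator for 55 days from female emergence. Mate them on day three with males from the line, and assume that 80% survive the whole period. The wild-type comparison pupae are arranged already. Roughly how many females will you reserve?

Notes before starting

Tsetse produce one larva at a time, so the calendar sets my ceiling. At 25 °C, a female mated on day three should deposit her first at around day 18 to 20, then another every nine or ten days. That gives deposits near days 20, 30, 40 and 50, with a fifth too late to count on. At four each and 80% survival, 94 females would just supply 300, provided every pregnancy succeeded.

Does the treatment history lower that yield? Antibiotics can sterilise tsetse by removing Wigglesworthia and the vitamins it supplies. Here, though, streptozotocin was given twelve generations ago, the blood has been plain since, and Wigglesworthia density is normal. I have no reason to budget for lingering drug toxicity or to supplement the meals. Cytoplasmic incompatibility is similarly remote, because Wolbachia is normal and both sexes come from the same line.

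Losing Sodalis itself might shorten life, but survival over my window is already specified. It is not the obligate nutritional partner, and twelve generations of breeding on this diet argue against a severe reproductive defect. That history does not prove wild-type output, but neither does it justify assuming that output is halved. Freezing pupae as they arrive also means that I need no synchronised batch or time for adult development, so the fourth deposit counts in full.

What remains is ordinary colony inefficiency. A few females will go uninseminated, some will abort, and slower ones will miss their last deposit. Three usable pupae per survivor is a sensible allowance for all of that. I therefore need 100 survivors, which means starting with 125. Any larvae left by females that die partway through are a bonus I have not counted.

I will reserve 125 females and run the husbandry as written. They should give 300 or somewhat more by day 55, against a ceiling of about 400 from the survivors, and I am reasonably sure that will fill the order.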